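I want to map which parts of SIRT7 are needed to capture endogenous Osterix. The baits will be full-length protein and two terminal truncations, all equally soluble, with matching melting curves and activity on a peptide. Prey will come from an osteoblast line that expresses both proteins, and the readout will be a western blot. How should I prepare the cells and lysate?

Misfolding is the usual fear with truncations, but your melting curves and activities answer that. Less obvious is that the prey comes from cells already running the reaction your bait catalyses. Once a target has been processed, its enzyme often has little affinity for it.

Cellular sirtuins probably leave most Osterix deacylated, so even full-length SIRT7 will capture little despite a healthy input. With your reference lane nearly blank, you couldn't tell which deletions matter.

Enrich the acylated form in culture by adding 10 mM nicotinamide 24 hours before harvest, since inhibition at lysis won't restore it. Keep vehicle dishes alongside. Lyse cold in Tris buffer at pH 7.4 with 150 mM NaCl, 1% NP-40 and protease inhibitors, and add no NAD⁺. First test 500 µg of each lysate on 30 µg of full-length bait and on tag-only resin, normalising to each input. Once capture is clear, divide a single pretreated lysate among equimolar amounts of your three baits.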